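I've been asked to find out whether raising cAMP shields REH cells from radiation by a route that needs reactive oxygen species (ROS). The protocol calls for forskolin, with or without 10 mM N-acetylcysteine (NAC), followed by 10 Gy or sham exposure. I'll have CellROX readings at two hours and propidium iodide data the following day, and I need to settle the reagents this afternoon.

NAC would spoil this experiment if my agonist were 8-CPT-cAMP, since those two together kill B-cell precursor leukemia cells without irradiation and make protection seem to vanish. But I'm using forskolin, and NAC causes no extra killing with forskolin in REH cells. I have no reason to change scavenger.

I'll calculate killing as 1 − (irradiated viability / matched sham viability), then compare the proportion forskolin prevents with and without NAC, alongside the ROS readings. I'll make up the NAC and run the protocol as written.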